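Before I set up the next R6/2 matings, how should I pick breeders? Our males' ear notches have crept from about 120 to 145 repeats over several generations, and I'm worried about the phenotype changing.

Choose the healthy males with repeats closest to your original 120, and do so every generation. The repeat tends to expand through the male line, so your drift is expected, but it is enough to complicate comparisons with earlier cohorts.

1. Size all candidates from ear notches taken at the same age, using one assay and an archived reference DNA, since sizing varies between runs.

2. Set a window, such as 115 to 135 repeats. If nobody qualifies, use your shortest males to slow the drift, though selection is unlikely to bring you back to 120 quickly.

3. Use several sires from different litters, mated to wild-type females of your usual background. Pair them at about six weeks, because their fertile period lasts only a few weeks.

4. Size every transgenic pup, retire sires that give large jumps, and balance repeat lengths across experimental groups.

If you need to match your earlier data, restock or recover frozen material with a confirmed repeat length. Ovarian transplant females are another good option, as maternal transmission is much more stable.

Check onset and weight loss in the current cohort before reusing your old time points. Longer repeats do not always mean worse disease in R6/2, and very large expansions delay it. Freeze sperm from your shortest males now so that you can reset the colony later.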